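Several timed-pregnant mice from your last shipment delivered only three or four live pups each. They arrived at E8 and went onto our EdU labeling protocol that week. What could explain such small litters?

The EdU protocol is the first thing I'd check, particularly if it involved repeated doses, although transport stress could also contribute. EdU damages the DNA of dividing cells, and exposure around E8 to E12 can cause resorptions or pups that die at birth. The risk rises with the total dose and seems to depend on stage. In CD-1 dams, 15 mg/kg every 4 hours for a day can cost some pups from E10.5 and nearly all from E11.5. If you need that later day covered, pilot four such injections 6 hours apart and follow the litters through nursing. Otherwise, try a single pulse of about 10 to 20 mg/kg in saline, as late as your question allows, or BrdU at 50 mg/kg if you need postnatal survival.

Shipping comes next. Travel in early pregnancy, followed by injections before the mice have settled, can increase losses, though it often costs the whole pregnancy. Ordering for arrival at E11 to E13 helps if you label late. For early labeling, acclimate nonpregnant females for a week or two and mate them in house.

The litters may also have been larger than they looked, since dams quickly eat dead or weak newborns. Check quietly on the morning of birth, provide nesting material and avoid cage changes for the first few days. Strain matters too. Three or four is only modestly low for first-litter C57BL/6 females, which typically have five to seven, but is well below the ten or more expected of CD-1.

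The quickest test is to count uterine implantation sites when these dams are euthanized. Many more sites than pups means loss after implantation, whereas three or four sites means the litters were small before EdU was given. Any undosed females from the same shipment are also informative.

Next time, split the order into untreated, vehicle and EdU groups of about three, weigh them daily, and count live embryos and resorptions at E17.5. Let some dams deliver too, since that count misses stillbirth and abandonment. Losses confined to EdU implicate the drug, losses in both injected groups implicate handling or vehicle, and small litters throughout point to transport or the animals. In that last case, send the order number, strain and counts so the breeding and shipping records can be checked.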